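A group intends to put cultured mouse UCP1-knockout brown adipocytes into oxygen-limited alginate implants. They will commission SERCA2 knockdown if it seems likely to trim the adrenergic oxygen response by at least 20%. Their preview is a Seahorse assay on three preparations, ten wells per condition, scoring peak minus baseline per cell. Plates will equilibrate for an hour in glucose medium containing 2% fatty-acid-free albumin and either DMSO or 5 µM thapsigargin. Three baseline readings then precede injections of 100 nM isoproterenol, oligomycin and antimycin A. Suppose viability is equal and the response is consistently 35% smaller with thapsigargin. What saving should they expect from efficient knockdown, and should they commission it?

A 35% smaller response is what you would see if SERCA pumping consumed 35% of the extra oxygen, but consider what else gives that number. Equal viability and per-cell scoring rule out simple cell loss, and the albumin limits uncoupling by released fatty acids. Neither addresses the hour spent in thapsigargin before the first reading.

By then, the ER calcium store will have drained, prompting calcium entry and ER stress. Higher cytosolic calcium can stimulate respiration, so the baseline being subtracted is already a treated value. If controls rise from 100 to 200 and treated cells from 135 to 200, the response is 35% smaller with no oxygen saved. Absolute rates would expose that case, but even matching baselines would leave others. Sustained calcium elevation can blunt cAMP signalling and lipolysis, and micromolar thapsigargin can impair mitochondria in living cells. Either could repeat faithfully across all three preparations. Oligomycin would not settle it, because reduced lipolysis also reduces the ATP spent on re-esterifying fatty acids.

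The group might welcome a saving by any mechanism, but it has to carry over to knockdown. Thapsigargin abruptly blocks every SERCA isoform, whereas knockdown lowers one over days, leaving residual pumps that may keep the store filled and continue much of the cycling. Had the drug done nothing, that would have been ambiguous too, since the cost of clearing calcium by other routes could conceal a real saving.

The preview therefore supports no numerical forecast. The saving could exceed 20%, but it could also be near zero, and 35% is not even a secure upper limit.

They should hold the commission and put the preview effort into a small transient experiment with off-the-shelf SERCA2 siRNA against a nontargeting control, with protein loss confirmed and the same Seahorse injections. If efficient depletion trims the response by at least 20% across preparations, through a lower stimulated rate rather than a higher baseline, they should commission it. If it falls short despite good depletion, they should not.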